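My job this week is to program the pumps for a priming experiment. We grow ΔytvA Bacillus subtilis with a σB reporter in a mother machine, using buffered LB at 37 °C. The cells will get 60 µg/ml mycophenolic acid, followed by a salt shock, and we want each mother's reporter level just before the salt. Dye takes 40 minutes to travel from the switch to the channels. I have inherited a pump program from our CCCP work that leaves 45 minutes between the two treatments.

That 45-minute gap cannot carry over. CCCP cuts ATP production directly and gives a brief response that is half-maximal in about 20 minutes. Mycophenolic acid takes about 190 minutes, probably because it works through guanine nucleotide depletion, and the signal then stays high. The old program would shock cells that had barely begun to light up.

I will first run the drug alone, imaging every ten minutes for at least ten hours. I want the time from which (mean − baseline)/(maximum − baseline) stays above about 0.9. For now I will pencil in seven hours, which is only an extrapolation from the midpoint.

With our 40-minute delay, switches at −40 and +380 minutes deliver the drug at 0 and the salt at +420. Each mother's score will be her average from +360 to +410, minus her pre-drug baseline, provided the mean trace is flat there. I will include DMSO and ΔrsbP lanes and track elongation, because seven hours of nucleotide shortage could change salt tolerance without any help from σB.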